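It is easy to misread a resistant mutant as a lost contact. Single substitutions in a receptor's membrane-spanning helix can stop an enzyme from removing it from the cell surface, even when turning that entire helix into valines leaves removal normal. The substitutions obstruct the process, and nobody knows how.

The general point is that disturbing part of a system can have effects that vanish when the whole is disturbed.

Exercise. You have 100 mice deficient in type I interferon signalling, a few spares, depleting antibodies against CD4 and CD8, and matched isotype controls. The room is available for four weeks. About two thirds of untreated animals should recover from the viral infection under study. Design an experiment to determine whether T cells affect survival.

Solution. Two interacting components can be removed separately or together, and damage need not grow with the amount removed, since an unbalanced remainder may itself be harmful. Single depletion is analogous to the point mutation, and double depletion to the all-valine helix. Here, however, the tempting shortcut is to test only the wholesale change, which could make influential cells look irrelevant.

Mice without either subset can survive significantly better than mice missing just one, so combined depletion is a poor first screen. The mechanism is unknown and several models show no reversal, so let the design check for it.

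Assign 25 mice each to isotype, anti-CD4, anti-CD8 and both, concurrently. This gives about 80% power for a fall to 20% survival, testing at 0.05/3. Confirm depletion in the affected organ using the spares, and maintain it through recovery. Before ruling T cells out, compare daily weights and the survivors' tissue virus at about three weeks.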